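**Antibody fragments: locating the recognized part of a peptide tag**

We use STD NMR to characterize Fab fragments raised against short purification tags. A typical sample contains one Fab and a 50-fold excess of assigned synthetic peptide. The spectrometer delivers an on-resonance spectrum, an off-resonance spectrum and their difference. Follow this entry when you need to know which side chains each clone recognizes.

It is customary to set the largest STD to 100% and dismiss silent side chains. However, a buried side chain can be so broadened by binding exchange that it is silent too.

1. Measure the peptide alone in the same buffer, at the same field and temperature. Label already broad signals as undetermined, since they say nothing about binding.
2. For every clone, lay an unfiltered off-resonance spectrum over this reference and inspect all assigned widths and heights. Do this first, because picking only clean peaks can discard the best evidence.
3. If no marked selective broadening appears, normalize (I_off − I_on)/I_off as usual, since the signals are measurable.
4. If the Fab severely broadens particular side chains, record them as probably involved, together with those showing clear STD. Give no percentages for that clone, because they would misplace the epitope, and compare it with other clones qualitatively.
5. Add more peptide or a competitor and look for sharpening. This reading is extrapolated from limited work on sugars, so it needs confirmation with peptides.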